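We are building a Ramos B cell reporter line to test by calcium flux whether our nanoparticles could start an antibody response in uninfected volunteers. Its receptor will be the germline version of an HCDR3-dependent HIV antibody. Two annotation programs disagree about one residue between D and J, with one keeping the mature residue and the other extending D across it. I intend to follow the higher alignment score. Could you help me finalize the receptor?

Both programs reconstruct one person's rearrangement, but your reporter must represent your volunteers' cells, whose commonest residue could be a third one. Keeping the mature residue could make weak particles trigger convincing flux.

Search deep repertoires from several unexposed people for long HCDR3s matching your reverted D-through-J pattern. Keep the spacing, anchor the end, leave the V-D junction free, and allow anything at the disputed position. Count each clonotype once per donor and build in the most frequent residue, even if signaling may fall. Call the choice uncertain if counts are sparse, nearly tied or dependent on one donor.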